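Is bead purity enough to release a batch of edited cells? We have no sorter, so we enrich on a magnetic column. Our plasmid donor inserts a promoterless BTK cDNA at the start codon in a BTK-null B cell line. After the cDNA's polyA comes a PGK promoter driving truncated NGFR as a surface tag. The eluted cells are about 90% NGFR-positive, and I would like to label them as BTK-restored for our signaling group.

The usual practice equates tag purity with correction, but PGK makes NGFR even when BTK is absent. It may also suppress the native promoter despite the polyA, so beads could purify cells making essentially no BTK. Evidence is sparse and loci differ, so stain for BTK against parental and wild-type cells. Release the batch only if intensity is normal and the background-corrected BTK-positive fraction divided by the NGFR-positive fraction approaches one. If correctly integrated cells lack BTK, delete PGK, the intervening polyA and the cDNA's stop codon, and link BTK to NGFR through P2A.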